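Picture a fat droplet inside a yeast cell, studded with an enzyme that you have anchored there to raise its output. You anchor a second helpful enzyme beside it, and get less product than with the better one alone. They are probably crowding each other off the surface.

Now picture a tube of yeast DNA repair proteins. The polymerase makes a background product, until you add enough mismatch sensor to outnumber its sliding clamp. The product nearly disappears, possibly because the sensor has taken the clamp. In each case, a newcomer seems to draw on a supply that hasn't grown.

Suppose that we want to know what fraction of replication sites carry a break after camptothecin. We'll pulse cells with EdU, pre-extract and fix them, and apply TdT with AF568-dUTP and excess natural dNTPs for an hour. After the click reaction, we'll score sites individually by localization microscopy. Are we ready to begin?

Ask yourselves which ingredients depend on the same thing. Wherever two do, the one that is outnumbered or outpaced delivers less than you expect. Our droplet surface, our clamp, is TdT working on a DNA end. The newcomers are the natural nucleotides, and the dye is what gets squeezed out. The analogies can't tell you its speed, but it appears to be added much more slowly, so some tails probably never receive any. We would score broken sites as intact, and our fraction would be too low.

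So we aren't ready. To see breaks one by one, give the dye the numerical advantage and plenty of time. Use 50 µM dye-dUTP with 10 µM total dNTPs, for about 12 hours at 37 °C, dark and humid, and do the click reaction afterwards. Vary dNTPs and time on equally damaged samples, and settle where background-subtracted counts stop climbing while the no-TdT control stays low.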